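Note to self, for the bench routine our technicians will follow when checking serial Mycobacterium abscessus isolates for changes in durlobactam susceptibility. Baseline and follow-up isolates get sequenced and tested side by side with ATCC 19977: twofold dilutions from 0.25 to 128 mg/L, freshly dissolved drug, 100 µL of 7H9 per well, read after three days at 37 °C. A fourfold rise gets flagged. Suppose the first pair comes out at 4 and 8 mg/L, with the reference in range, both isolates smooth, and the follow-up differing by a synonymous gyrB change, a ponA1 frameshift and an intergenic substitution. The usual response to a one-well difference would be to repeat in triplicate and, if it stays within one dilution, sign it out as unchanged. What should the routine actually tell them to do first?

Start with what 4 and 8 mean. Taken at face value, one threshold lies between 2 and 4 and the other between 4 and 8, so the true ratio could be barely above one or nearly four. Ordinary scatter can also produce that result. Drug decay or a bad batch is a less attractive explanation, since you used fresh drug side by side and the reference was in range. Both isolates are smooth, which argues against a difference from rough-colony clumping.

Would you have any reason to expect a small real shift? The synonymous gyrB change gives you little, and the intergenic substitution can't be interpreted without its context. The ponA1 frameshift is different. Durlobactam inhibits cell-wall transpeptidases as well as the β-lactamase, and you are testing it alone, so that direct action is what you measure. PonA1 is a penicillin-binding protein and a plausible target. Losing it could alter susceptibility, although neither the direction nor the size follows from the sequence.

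You therefore have a probably disabled target and an almost unmoved MIC. Either the loss matters little, or your assay does not display its effect. The data cannot choose between those readings, and the first would be a perfectly reasonable guess. Only direct testing of such mutants shows otherwise. M. abscessus lacking PonA1 can be highly resistant to durlobactam on solid medium, with an MIC above 128 mg/L, while still reading 4 to 8 in broth. Why is unknown. Your bound of less than fourfold holds for broth, but carrying it over to other growth conditions is an untested assumption.

Have the routine send any pair with a new ponA1 frameshift or premature stop to agar dilution first. Put baseline, follow-up and ATCC 19977 on 7H10 containing twofold dilutions from 1 to 128 mg/L, with drug-free controls. Spot 15 µL at an OD600 of 0.05 and read at five days at 37 °C. Flag a fourfold or greater rise between the isolates once an independent run confirms it.

Until then, report that broth testing cannot exclude resistance. The behaviour is established in laboratory strains, so you should suspect it in this isolate and let the plates decide, without predicting the patient's response.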